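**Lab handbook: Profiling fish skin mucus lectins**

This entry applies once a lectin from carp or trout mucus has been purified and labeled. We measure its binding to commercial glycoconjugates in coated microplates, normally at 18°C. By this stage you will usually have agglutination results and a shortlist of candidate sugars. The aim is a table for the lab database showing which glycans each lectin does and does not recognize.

Each reading arises when lectin meets a glycan attached through a spacer to a carrier adsorbed on plastic. That whole assembly affects binding, so a uniform panel can hide real ligands.

1. **Buy every candidate on both human serum albumin and polyacrylamide.** This matters most, because either form might fail. Evidence is too sparse to favor one.
2. **Record structure, spacer and loading.** Include precursor chains where possible, since shortened epitopes may not bind.
3. **Coat at about 10 µg/ml, verify coating and titrate lectin.** Staining confirms presence but cannot establish access.
4. **Subtract the matching glycan-free carrier.** Compare glycans within carriers, because presentation differs between them.
5. **Repeat at 4°C.** Weak binding may emerge in the cold.
6. **Test glycosyltransferase-transfected and empty-vector cells.** Their mixed glycans provide corroboration only.
7. **Compete positives with soluble conjugate, starting near 400 µg/ml.** Include a non-binding conjugate to establish specificity.
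8. **Enter each carrier and temperature separately.** Averaging conceals presentation-dependent binding. Reserve "no detectable binding" for four properly controlled negatives that the cells do not contradict, and mark other negatives unresolved.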